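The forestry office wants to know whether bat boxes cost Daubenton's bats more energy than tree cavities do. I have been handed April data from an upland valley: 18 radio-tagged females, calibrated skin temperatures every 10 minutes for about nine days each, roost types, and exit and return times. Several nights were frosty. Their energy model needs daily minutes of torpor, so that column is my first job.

Every torpid hour I miss will be costed as an expensive warm one, so the cutoff matters most. Could I base it on the reading before exit? In this weather, skin may still read cold at departure. The mode could be equally low after days of torpor. Either would inflate costs wherever bats stayed coldest.

I'll pool each female's valid readings and subtract 3°C from her 80th percentile, which draws on warmth whenever it occurred. That only works if over about a fifth of her record is warm, so I must draw both lines on every trace. A cutoff in the twenties, or a long cold stretch passing as normal, means failure.

Then I'll total runs of two or more readings below the cutoff between final return and exit, using midnight to midnight when she stays in. Days missing over an hour go.

Females whose cutoffs fail stay in, with torpor marked as a lower bound. Since the rule lacks physiological validation, I'll rerun the model without them, with a higher percentile and with other margins. Do daily minima rank the roosts the same way?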